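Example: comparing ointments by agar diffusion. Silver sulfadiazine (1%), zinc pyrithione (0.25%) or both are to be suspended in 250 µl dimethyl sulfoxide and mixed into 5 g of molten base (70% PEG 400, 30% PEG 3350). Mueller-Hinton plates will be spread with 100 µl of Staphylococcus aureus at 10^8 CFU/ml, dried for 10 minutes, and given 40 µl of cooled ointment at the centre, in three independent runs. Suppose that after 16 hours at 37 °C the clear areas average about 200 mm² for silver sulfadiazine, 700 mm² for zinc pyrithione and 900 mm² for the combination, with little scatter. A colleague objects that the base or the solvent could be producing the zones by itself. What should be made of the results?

A clear zone tells us where something stayed concentrated enough to stop the lawn growing. Concentrated PEG can do that osmotically, and concentrated dimethyl sulfoxide is toxic, so let's work out how much reaches the edge.

Our 40 µl dose contains roughly 2 µl of solvent and 40 mg of PEG. The areas correspond to diameters of about 16, 30 and 34 mm. With agar roughly 4 mm deep, even the smallest zone covers 0.8 ml, giving averages of about 0.25% solvent and 5% PEG, with less at the edge. Staphylococcus aureus tolerates osmotic stress well, and we would need several times that PEG concentration, or tens of times that solvent concentration, to stop it. With inactive drugs, we would expect growth up to the ointment or a narrow rim of clearing.

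All three ointments also share the same vehicle. If it alone made the zones, they would be similar in size, so it cannot explain 200 versus 700 versus 900 mm². A vehicle-only spot would document any small local contribution.

Could we overread the combination? Area depends nonlinearly on dose and diffusion, so 200 plus 700 equalling 900 establishes neither additivity nor synergy.

We should read these as drug-driven zones, with the combination giving the largest, zinc pyrithione next and silver sulfadiazine the smallest. The vehicle objection does not overturn that ranking, which describes how these formulations perform in agar, including how readily each drug diffuses.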